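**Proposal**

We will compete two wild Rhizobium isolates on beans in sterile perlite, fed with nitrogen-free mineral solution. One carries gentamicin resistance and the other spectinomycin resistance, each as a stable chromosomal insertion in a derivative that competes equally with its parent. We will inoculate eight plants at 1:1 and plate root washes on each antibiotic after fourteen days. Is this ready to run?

**Review**

The design infers abundance from resistance after a long spell of growth without selection. That becomes unreliable whenever cells can discard the trait and keep dividing, because an increasing part of the population escapes detection. Plasmid-marked rhizobia are a case in point: some wild isolates lose even vectors with RK2 par genes, and so seem to be poor competitors.

That route requires a marker that a daughter cell can fail to inherit. These markers are copied and passed on with the chromosome, and the derivatives compete as their parents do.

I recommend running it as written. Plate the inoculum and the root washes on both antibiotics, and divide the final strain ratio by the initial one to obtain the competitive index.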